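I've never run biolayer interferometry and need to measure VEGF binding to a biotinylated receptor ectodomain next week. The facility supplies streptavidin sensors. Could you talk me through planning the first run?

Load the receptor lightly onto the sensors, dip them into a VEGF dilution series, and treat the first run as a pilot to find the right loading and concentration range. Remove any free biotin by desalting first, since it competes for the sensor.

Use one buffer throughout, such as PBS with 0.1% BSA and 0.02% Tween 20, because mismatches cause jumps between steps. For a standard Octet, you'll need black flat-bottomed 96-well plates with 200 µL per well. Soak the sensors in buffer for at least ten minutes, then run at 25 to 30 °C and 1,000 rpm:

- Record a baseline for 60 seconds.
- Load receptor at 1 to 5 µg/mL, stopping at about 0.5 nm, well before saturation.
- Record a second baseline for two to three minutes, until it is stable.
- Associate for five to ten minutes with six threefold VEGF dilutions starting at 100 nM, calculated as dimer.
- Dissociate for 15 to 30 minutes in the wells used for the second baseline.

Use your other two sensors as controls. One gets receptor but no VEGF, so you can subtract drift, and the other gets the highest VEGF concentration but no receptor, to reveal nonspecific binding. VEGF165 can be sticky, so if that control rises, try 0.05% Tween and 300 mM NaCl, or switch to VEGF121, provided your receptor doesn't need the heparin-binding region, as neuropilin does. If you see loading but no binding, try fresh VEGF, then more lightly biotinylated receptor.

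Start with a global 1:1 fit, but report an apparent KD, because dimeric VEGF can bridge two receptors and appear to bind more tightly. Lower loading reduces this. If the signal falls by less than about 5% during dissociation, the off-rate is too slow to quantify from that run.

Book two hours and bring enough receptor for a repeat with fresh sensors, which is easier than working out regeneration on your first day.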